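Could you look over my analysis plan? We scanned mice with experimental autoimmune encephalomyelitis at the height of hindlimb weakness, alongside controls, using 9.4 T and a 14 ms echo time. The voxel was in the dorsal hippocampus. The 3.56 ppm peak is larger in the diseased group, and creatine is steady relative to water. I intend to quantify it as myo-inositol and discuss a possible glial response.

Your plan is sound. That assignment becomes doubtful in mouse lumbar grey matter, where abundant glycine overlaps myo-inositol and appears to dominate the peak. You sampled hippocampus, where glycine is low and myo-inositol remains the default. Run your normal sequence-matched brain fit, apply your usual linewidth and Cramér-Rao limits, and compare myo-inositol/creatine between groups. If the fitted value is higher, report increased myo-inositol, consistent with a glial response. As always, astrocyte and microglial staining would be needed to establish gliosis itself.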